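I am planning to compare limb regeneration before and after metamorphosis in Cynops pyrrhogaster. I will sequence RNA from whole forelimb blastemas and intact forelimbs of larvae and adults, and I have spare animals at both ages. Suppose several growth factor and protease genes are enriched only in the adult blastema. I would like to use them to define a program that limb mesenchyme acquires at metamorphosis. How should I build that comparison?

Find out which cells carry those transcripts before you define the program. Adult newt red cells are nucleated, contain growth factor and metalloprotease transcripts, and collect in clumps in blastema vessels. Newtic1, which is enriched in bulk adult blastema RNA, marks these cells. Larval blastemas contain blood but lack Newtic1-positive red cells, so an adult-only hit could arise without any change in mesenchyme.

1. Assay your candidates in whole blood at both ages. Keep negative genes in the later tissue checks, because circulating cells can differ from those at the wound.

2. Follow a positive with purified erythrocytes, since leukocytes could also supply it. For adults, wash the cells on a 15 µm mesh and spin those retained through 30% Ficoll PM400 at 100 g for 20 minutes. The pellet is about 99% erythrocytes.

3. Put most of your effort into sections from the exact stages you sequence, since adult clumps take weeks to build up. Stain for each target, identify red cells and vessel walls, and see whether the signal is inside vessels. A nucleus does not make a cell resident.

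4. Secreted proteins can travel, so try in situ hybridization, comparing each transcript in globin-positive cells and their neighbors.

Is this sure to work? You can rely on the logic that bulk RNA alone cannot identify a source cell, and on the purification for adult blood. The globin comparison is worth trying but has no validated cutoff; look for signal concentrated in red cells. Nor must blood turn out to be the answer. Its link to bulk enrichment is established only for Newtic1 in adult forelimbs, and results differ between labs, so test it in your own animals.

Present the age differences as whole-tissue findings, and admit a gene to the mesenchymal program once you have localized it there.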